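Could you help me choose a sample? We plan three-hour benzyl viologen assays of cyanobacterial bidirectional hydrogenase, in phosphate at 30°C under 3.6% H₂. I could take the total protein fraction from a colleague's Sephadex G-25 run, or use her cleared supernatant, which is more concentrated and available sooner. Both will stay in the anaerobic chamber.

The samples differ in how much of the original mixture follows the protein, and bystanders in a mixture often slow an enzyme. The DNA-cutting mix USER II, for instance, works poorly in a finished ligation until the DNA is purified, probably because something inhibitory carries over.

Your supernatant probably retains small inhibitors or some oxygen. Expect it to read low and stall around 30 minutes, even in the chamber.

Take the protein fraction, since G-25 desalts it, and make sure that the column is equilibrated with five volumes of anoxic buffer. Then dilute to 0.5 mg/mL, adding freshly made reduced glutathione to 2.5 mM. The combination should give about twice the maximal rate and activity lasting past two hours.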